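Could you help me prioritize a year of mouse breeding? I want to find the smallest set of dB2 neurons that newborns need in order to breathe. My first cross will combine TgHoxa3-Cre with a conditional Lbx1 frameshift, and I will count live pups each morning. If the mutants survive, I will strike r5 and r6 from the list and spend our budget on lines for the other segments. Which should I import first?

Import MafB-Cre first, because your opening cross would send you away from segments you still need to test. With this mutation, TgHoxa3-Cre pups survive and retain the dB2 neurons beside the nucleus ambiguus. MafB-Cre pups lack any recognizable group there and die within about two hours. Both lose their retrotrapezoid neurons.

Only MafB-Cre recombines all of r6 at E11.5. I strongly suspect that the spared cells are born in caudal r6 and that losing caudal dB2 neurons is what kills the pups.

1. Cross each driver separately to one nuclear reporter. At E11.5, stain for Lbx1, Phox2b and the r6/r7 marker Hoxb4, and score the labeled fraction of dB2 neurons per embryo.
2. Look for MafB-Cre recombination in r7 and later Cre expression in these neurons before assigning their segment.
3. Breed mutants with both drivers and attend the deliveries, since morning counts would miss the pups' breathing before death.
4. Compare which dB2 groups remain in each genotype.

Keep r5/r6 on your list, and postpone the other imports until that comparison is done.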